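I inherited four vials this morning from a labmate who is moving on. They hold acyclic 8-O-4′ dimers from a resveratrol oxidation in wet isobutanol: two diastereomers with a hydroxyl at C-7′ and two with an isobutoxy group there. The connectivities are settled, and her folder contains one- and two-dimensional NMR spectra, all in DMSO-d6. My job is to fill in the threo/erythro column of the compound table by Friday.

Ordinarily I would read J(7′,8′) and call 7–9 Hz threo and 3–4 Hz erythro, but that gap disappears for these dimers in DMSO. Both alcohols will sit a shade over 6 Hz. It is tempting to blame disrupted hydroxyl hydrogen bonding and trust the ethers, yet their couplings are just as indistinguishable. ROESY will not rescue either pair. Conformational averaging probably explains this, although that is unproven.

What I really need is her carbon data. I will confirm that the conditions matched, then pick out C-7′ and C-8′ using HSQC and HMBC, since they trade places between alcohols and ethers. Within each pair, I will pencil in threo for the compound with both carbons downfield by around 0.5–1 ppm.

That is a slim margin, so I will also run the alcohols in acetone-d6. Reading H-8′ avoids any hydroxyl splitting. My threo candidate should come out near 7 Hz and the other just short of 6 Hz, or I will mark the entries tentative. I cannot assume this check works for ethers, where it is untested.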